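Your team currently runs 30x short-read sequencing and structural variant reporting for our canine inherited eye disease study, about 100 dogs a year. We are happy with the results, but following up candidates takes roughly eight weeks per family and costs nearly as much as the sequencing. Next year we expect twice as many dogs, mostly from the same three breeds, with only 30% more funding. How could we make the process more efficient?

I would first cut the number of candidates reaching the bench, using the genomes you already have. Twice the dogs on 30% more funding means spending 35% less per dog, so with sequencing unchanged, follow-up costs per dog would need to fall by roughly three quarters.

Start by jointly genotyping structural variants across all existing dogs to build a frequency catalogue for each breed, recording previous confirmations and artefacts. Rank candidates by segregation, frequency in examined older unaffected dogs, and relevance to eye disease. Avoid discarding variants simply because they are common, as recessive disease alleles can be frequent within breeds. Review the reads, then validate only the best two or three per family in monthly batches, keeping successful junction assays for reuse.

Next, sequence more selectively. Screen new cases for known breed mutations, sequence two or three informative dogs per unsolved family, and genotype their relatives with targeted assays. Sequencing 160 of the 200 dogs while halving follow-up cost per dog enrolled would put you at about your budget.

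Keep 30x for discovery, because lower coverage weakens structural variant calling, and reserve long reads for strong unsolved families. Before switching, rerun several solved families to check that the filters retain their causal variants, and review where those eight weeks went. If it was mostly assay design and queuing, reusable assays should shorten it considerably.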